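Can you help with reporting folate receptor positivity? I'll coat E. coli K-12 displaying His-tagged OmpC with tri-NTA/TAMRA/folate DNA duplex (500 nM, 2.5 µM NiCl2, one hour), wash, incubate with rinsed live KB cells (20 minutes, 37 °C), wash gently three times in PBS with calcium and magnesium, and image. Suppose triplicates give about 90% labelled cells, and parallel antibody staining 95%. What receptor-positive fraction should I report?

The obvious reading is that about nine in ten cells carry accessible folate receptor, which fits KB cells, a line that expresses it abundantly.

What could undo that is bacteria or their DNA coat sticking independently of folate, since gentle washing might leave them on receptor-negative cells. To inflate your figure substantially, though, there would have to be a sizeable negative population to mislabel. The antibody, which does not depend on bacterial adhesion, puts that population at only about 5%. Even if every one of those cells caught bacteria, they would account for only about five of your 90 percentage points. A folate-free duplex or competition with free folate would be needed to claim that the probe itself is specific, but the positive fraction already has independent support.

The straightforward reading holds. Report about 90% positive by bacterial labelling, with the spread of your triplicates, alongside 95% by antibody staining. Both figures describe a culture in which nearly all cells are receptor-positive.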